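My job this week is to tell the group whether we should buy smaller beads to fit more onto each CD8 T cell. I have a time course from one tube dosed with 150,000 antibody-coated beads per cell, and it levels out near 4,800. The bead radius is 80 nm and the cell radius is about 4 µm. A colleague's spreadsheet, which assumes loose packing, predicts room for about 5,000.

Most people would compare those numbers, declare the surface full, and order smaller beads. But close packing, 0.91 × 4R²/r², gives 9,100 for the same radii, so the agreement depends on the assumptions. A lone incubation can also stop around halfway to capacity, perhaps because it exhausts a well-binding minority of beads.

Before recommending a purchase, I need to reload these cells. Each round will give a million cells in 100 µL of PBS/BSA our usual dose, fresh from stock, for 30 minutes at 4°C. Between rounds I will pellet them (300 × g, 10 minutes) and remove the old suspension. I will count beads on twice-washed samples after rounds one through five, with antigen-negative cells showing the background. Support for this comes from one supplier's beads, so a single incubation of equal total dose and duration belongs in the run too.

If loading climbs, its final level is our capacity, and the present beads may be enough. If it stays at 4,800, another product becomes worth considering.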